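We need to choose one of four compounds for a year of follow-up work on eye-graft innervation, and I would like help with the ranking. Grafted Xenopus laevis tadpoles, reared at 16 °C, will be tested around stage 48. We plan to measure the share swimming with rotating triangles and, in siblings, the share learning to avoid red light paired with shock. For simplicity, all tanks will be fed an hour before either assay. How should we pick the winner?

Give each assay its own feeding schedule first, because the ranking depends on it. Recently filled-up tadpoles often swim too little over the triangles to be scored, so your top compound could simply be the one whose animals happened to be moving.

For the triangles, stop food 24 hours ahead in every group, including vehicle-treated grafts and blind and sighted controls. For avoidance training, feed immediately beforehand and keep food in each arena, because hungry tadpoles fail to learn it. Both rules grew out of running these assays, and they supply no correction factor that you could apply to the scores afterward.

Average the two rotation directions for each dish, and use several dishes per compound. Blind animals score roughly 40% and sighted ones roughly 80%, so a group at 60% has closed about half the gap. Use your own controls for that calculation, and don't write off a largely motionless group as blind.

With those schedules in place, advance the compound that most consistently beats the vehicle-treated grafts across both assays.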